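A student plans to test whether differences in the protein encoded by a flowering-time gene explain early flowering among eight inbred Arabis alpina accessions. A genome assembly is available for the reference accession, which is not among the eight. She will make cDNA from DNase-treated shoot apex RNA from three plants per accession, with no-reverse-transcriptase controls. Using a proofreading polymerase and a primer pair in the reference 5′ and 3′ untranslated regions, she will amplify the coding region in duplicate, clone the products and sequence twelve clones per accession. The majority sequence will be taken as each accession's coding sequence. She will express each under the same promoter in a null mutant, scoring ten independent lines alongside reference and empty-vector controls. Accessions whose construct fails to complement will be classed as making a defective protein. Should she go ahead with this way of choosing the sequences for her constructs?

Twelve clones are ample for removing random copying errors. For a coding region of about a kilobase, a proofreading polymerase might leave a mutation in a few percent of clones, and reverse transcription might affect another tenth. Those changes fall at scattered positions, so they should almost never win a vote. DNase treatment and the controls without reverse transcriptase deal with genomic contamination, and inbreeding makes two segregating alleles unlikely.

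However, the vote assumes that each accession makes one real transcript. Primers in the untranslated regions can amplify alternative splice forms, and also transcripts from duplicated copies of the gene. Inbreeding removes neither, and the reference assembly cannot tell us how many copies these eight accessions carry.

Suppose an accession makes 70% of a transcript with a premature stop and 30% of one encoding a working protein. She expects about eight clones of the first and four of the second, and discards those four. Her construct fails to complement, so she declares the protein defective, although the plant makes a functional version, possibly enough of it. Ten transgenic lines would only confirm that result ten times, because they all carry the same chosen sequence. The reference and empty-vector controls would behave perfectly too.

Nor does the majority reliably identify the commonest transcript. A form making up 40% of the pool will take at least seven of twelve clones about one time in six. Shorter products also tend to amplify and clone more readily, which could favour a form missing an exon. Duplicate reactions would share that bias.

Could she simply inspect the minority clones? That helps greatly, since a form at 30% is missed only about once in seventy tries. One at 10%, however, is missed more than a quarter of the time, so twelve matching clones do not prove that nothing else is made.

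She should therefore change the selection rule and build a construct for each distinct coding sequence that recurs in independent amplifications. Before calling any accession defective, she should sequence its genomic locus with long reads, to look for extra copies and a lesion that explains the failure. We cannot know yet whether these accessions have multiple forms, but we can be quite sure the majority rule would conceal them.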